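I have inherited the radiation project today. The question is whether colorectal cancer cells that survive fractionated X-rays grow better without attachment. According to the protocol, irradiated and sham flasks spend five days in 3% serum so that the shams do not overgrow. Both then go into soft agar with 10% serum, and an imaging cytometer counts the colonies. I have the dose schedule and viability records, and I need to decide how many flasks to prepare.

First I must add sham flasks kept in 10% serum from seeding, alongside the shams in 3%. Low serum before harvest can shut down colony formation even when the agar has plenty. If that happens here, irradiated cells with merely normal growth would look as though they had acquired something new. I still need the 3% shams, since otherwise I would be changing serum and radiation together. I will irradiate a 10% set too, making four arms.

The evidence comes from a single line and the mechanism is unknown, so I will pilot the two sham conditions before booking the irradiator. If they agree, the original pair will do.

For the main run, I will match recovery times, harvest everything into 10% serum, keep the enlarged cells, and plate equal viable numbers in triplicate. At two weeks I will calculate colonies per viable cell plated, then irradiated minus sham at each serum level.

If full-serum shams grow and viable low-serum shams do not, my baseline is suppressed. I will claim a broad gain only if radiation raises efficiency at both levels.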